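Hold part of a model at the wrong value, and the rest will shift to make up for it. Brain spectroscopists estimate the transmitter GABA by adding up known signal shapes. Leave out large molecules, and you have declared their contribution zero. The GABA shape can then spread, probably claiming their signal as its own.

Epidemiologists sometimes estimate dengue prevalence without confirmed diagnoses, assuming that blood counts in infected and uninfected patients look just as they did at another clinic. Only prevalence is allowed to differ, which is probably why it can come out badly wrong. Now try a problem from sleep research.

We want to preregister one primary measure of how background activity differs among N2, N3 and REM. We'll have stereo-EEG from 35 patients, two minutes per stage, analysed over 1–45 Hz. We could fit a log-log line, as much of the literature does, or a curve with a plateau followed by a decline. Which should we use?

Notice that the first option sets a parameter to zero without asking the data. If that parameter varies between conditions, another will seem to vary for it. Here we would be suppressing the knee, where the plateau ends, and slope would inherit its changes, as GABA and prevalence probably inherit theirs. Because N3 has a low knee, we would wrongly announce a larger exponent in deep sleep.

So take the curve, log10 P = b − log10(k + f^χ), but don't register χ as your primary measure. As far as the exploratory evidence goes, it scarcely differs among these stages, following neither broadband slopes, steepest in N3, nor 30–45 Hz slopes, often steepest in REM. Register knee frequency, k^(1/χ), predict that it will be lowest in N3, and specify an equivalence margin for χ.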